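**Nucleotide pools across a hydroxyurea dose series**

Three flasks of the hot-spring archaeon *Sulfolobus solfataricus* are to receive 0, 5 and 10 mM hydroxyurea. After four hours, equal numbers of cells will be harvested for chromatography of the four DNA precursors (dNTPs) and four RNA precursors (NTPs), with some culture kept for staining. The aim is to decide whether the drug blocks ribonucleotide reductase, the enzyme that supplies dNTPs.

Smaller dNTP peaks cannot settle this question. In this organism, hydroxyurea lowers raw dNTPs, raw NTPs and viability together. Relative to total NTPs, however, dATP, dGTP and dTTP increase roughly two- to threefold, while dCTP declines by up to half. Laboratories differ in their findings on precursor buildup, so verify the pattern in your cultures.

Base the comparison on the lowest dose that slows replication. Determine the intact fraction with a dye that penetrates only damaged cells, and record DNA content to reveal cell cycle shifts. Filter 2.7 × 10¹⁰ cells, resuspend them in 0.7 mL of ice-cold 10% trichloroacetic acid with 15 mM MgCl₂, and quantify all eight nucleotides.

The decisive step is to divide summed NTPs by the number of intact cells harvested. When this matches the control, express each dNTP relative to summed NTPs. Otherwise, use dNTPs per intact cell, because falling NTPs inflate the ratio and rising NTPs depress it.

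Assay the reductase directly if any dNTP falls steeply per intact cell. If pools hold or grow, or just one dips modestly, pursue explanations other than general precursor starvation.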